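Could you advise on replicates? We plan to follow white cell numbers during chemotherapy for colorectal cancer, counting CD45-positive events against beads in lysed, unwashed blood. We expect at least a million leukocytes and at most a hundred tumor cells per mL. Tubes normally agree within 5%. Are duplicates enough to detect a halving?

Cell loss during washing would be the usual worry, but you have no washes. Replication also can't fix a count that equates one marker with one cell type, since other cells bearing it inflate every tube alike. In reprogrammed rat fat cells, for instance, the marker O4 overstates conversion to myelin-forming cells because incompletely converted cells display it too.

Likewise, some circulating tumor cells carry CD45, possibly from leukocyte vesicles, so they pass as white cells and vanish from CD45-negative tumor counts. To distort your answer, though, they would have to be an appreciable share of the CD45-positive events. Even if all of them carried it, they would add one part in ten thousand. Gate on CD45 as planned, run duplicates, and compare their mean with each patient's baseline.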